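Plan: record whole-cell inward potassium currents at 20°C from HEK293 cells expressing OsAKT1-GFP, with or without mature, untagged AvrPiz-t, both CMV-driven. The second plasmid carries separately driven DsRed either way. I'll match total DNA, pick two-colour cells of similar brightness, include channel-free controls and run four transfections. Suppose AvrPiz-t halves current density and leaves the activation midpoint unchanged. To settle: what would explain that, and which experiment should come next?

Whole-cell current depends on the number of channels at the surface, their open probability and their unitary current. An unchanged midpoint argues against a shift in voltage dependence, leaving fewer surface channels, a lower maximal open probability or a smaller conductance.

Could a second CMV-driven gene simply reduce channel expression by competing for transcription or translation? That would require less OsAKT1 in the recorded cells. However, GFP is fused to the channel and cells are matched for brightness, so a twofold shortfall is unlikely. Both groups also receive equal DNA and express DsRed, while the channel-free controls account for endogenous currents.

Brightness reports total channel, though, and cannot say how much reaches the plasma membrane. AvrPiz-t could retain channels inside the cell, speed their removal or inhibit those already at the surface, either directly or through a host protein. HEK293 cells lack the rice CBL and CIPK regulators, so competition with those proteins would not explain this result.

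The best explanation is therefore that AvrPiz-t reduces either surface abundance or activity per surface channel. The next experiment should be surface biotinylation with and without AvrPiz-t, blotting for GFP in surface and total fractions, with membrane and cytosolic control proteins. A roughly halved surface-to-total ratio would point to trafficking. An unchanged ratio would point to inhibition at the membrane, which single-channel recording or noise analysis could then resolve.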